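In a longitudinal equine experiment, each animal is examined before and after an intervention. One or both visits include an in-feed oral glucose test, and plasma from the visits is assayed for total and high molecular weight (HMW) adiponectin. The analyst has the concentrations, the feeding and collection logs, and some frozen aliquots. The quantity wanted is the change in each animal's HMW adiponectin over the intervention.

Write a measured concentration as M = R + sG, ignoring assay error. R is the resting concentration, G is that animal's response to the glucose meal that day, and s is 0 before the meal or 1 at two hours. For total adiponectin, G appears close to zero. For HMW adiponectin, it is typically about 20–50% of R.

Subtracting the first visit from the second gives

M₂ − M₁ = (R₂ − R₁) + (s₂G₂ − s₁G₁).

Only the first bracket is wanted. A resting sample followed by a post-test sample adds G₂ and imitates a benefit. The opposite order subtracts G₁ and imitates a decline. Two post-test samples leave G₂ − G₁, which need not vanish.

Nor can G be replaced by a constant. Some animals have no rise, mares and ponies tend to have larger ones, and insulin and glucose responses predict it poorly. The dependable solution is to make s zero at both visits, which leads to these steps.

1. Use the logs to establish when every sample was taken relative to feeding.
2. Replace post-test results by assaying stored pre-meal plasma, and take any HMW-to-total ratio from that plasma too.
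3. For new samples, withhold hay and concentrates for at least three hours. Draw for adiponectin, insulin and glucose immediately before the meal, then for insulin and glucose at two hours. Keep these conditions across visits.
4. Calculate R₂ − R₁ for each animal.
5. Where same-day pairs exist, estimate G as the two-hour value minus the pre-meal value. Apply a Wilcoxon signed-rank test and compare the size of these differences with the claimed intervention effect.
6. If resting values are unobtainable, report that intervention and sampling effects are inseparable.

How long G persists, and whether syrup tests produce it, remain unknown. Paired samples at the relevant times would let you check either.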